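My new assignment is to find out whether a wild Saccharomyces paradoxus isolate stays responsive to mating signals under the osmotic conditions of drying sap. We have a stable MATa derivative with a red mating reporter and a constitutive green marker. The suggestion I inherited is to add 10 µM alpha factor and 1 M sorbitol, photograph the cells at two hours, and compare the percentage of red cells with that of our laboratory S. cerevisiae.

A quick tally could credit the isolate with strong signaling when it is actually dying. Dead yeast can look red, and leftover green protein won't prove that a cell is alive.

My most important decision is the osmolyte. Sorbitol sounds mild, yet in laboratory cerevisiae it can kill about a third of cells when paired with this pheromone dose. With 0.75 M KCl, the great majority survive despite the stronger shock. I'll start both species in KCl.

I don't know that paradoxus behaves the same way, and the cause is unresolved, so I need a pilot. Each species gets plain medium, pheromone alone, KCl alone and the pair. I'll use 0.01% methylene blue before dosing and at two hours, counting a few hundred cells to get the blue proportion. If the pair is harsh, the single treatments will guide which dose I cut, perhaps to 0.5 M salt.

The untagged parents will show me any false red. I'll compare responses among survivors, chosen without reference to fluorescence from either protein, and list the excluded fractions.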